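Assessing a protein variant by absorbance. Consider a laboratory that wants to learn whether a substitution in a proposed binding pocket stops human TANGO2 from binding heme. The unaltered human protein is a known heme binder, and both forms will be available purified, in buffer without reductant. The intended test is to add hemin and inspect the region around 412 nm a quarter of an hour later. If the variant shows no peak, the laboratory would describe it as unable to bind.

A loss of binding should be claimed only after time and reducing conditions have been examined. In the related protein HtpA of Shewanella oneidensis, more than four hours pass before the peak appears without reductant, whereas 5 mM dithiothreitol (DTT) yields a larger peak sooner. Neither effect is established for human TANGO2. If the variant behaves that way, however, an early reading would mistake delay for loss.

Prepare each protein at 10 µM in 50 mM Tris-HCl, pH 7.9, containing 150 mM NaCl. Divide it between reactions with and without 5 mM fresh DTT, and add 10 µM hemin newly dissolved in DMSO. Begin hemin-only and protein-only controls for both conditions at once. Store all tubes in the dark at 20 °C, and scan from 300 to 600 nm on mixing, at 30 minutes and hourly for six hours. Subtract buffer from every spectrum, then subtract the two equally aged controls from each mixture.

A prompt, stable peak in both conditions permits short assays thereafter. A late or DTT-dependent peak should be followed to its plateau in the clearer condition and checked against an identically handled nonbinding protein. If a binding ratio is wanted, titrate 0–30 µM hemin into 10 µM protein with 5 mM DTT, subtracting hemin alone at each concentration. Saturation around 10 µM suggests 1:1 binding, though a weak binder can need more.

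When no peak develops, check folding and then try sodium dithionite under oxygen-free conditions with matched controls.

A student might ask, "If the variant does bind, are six hours and DTT certain to show it?" No. Six hours is a convenient window, and DTT isn't known to abolish the delay even in HtpA. Run the paired reactions anyway, since they can reveal binding that a short scan misses. If they and the dithionite trial all stay flat, report that no binding was detected under those conditions.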